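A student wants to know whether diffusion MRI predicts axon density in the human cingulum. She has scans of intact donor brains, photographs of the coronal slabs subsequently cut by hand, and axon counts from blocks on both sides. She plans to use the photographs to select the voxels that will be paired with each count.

**Why might the usual single-surface fit select the wrong voxels?** It cannot follow the depth offset left when hemispheres separate and apparently shear, so counts get paired with other tissue.

**What should she do instead?** She should register once per 3D hemisphere mask, ending with joint optimization of sparse in-plane and depth displacements, allowing roughly 7 mm. She then blends: T = wT_left + (1 − w)T_right, with w declining smoothly from one to zero across the midline.

**What must precede the correlation?** She should measure independent landmark errors, because blending is supported only by eye.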